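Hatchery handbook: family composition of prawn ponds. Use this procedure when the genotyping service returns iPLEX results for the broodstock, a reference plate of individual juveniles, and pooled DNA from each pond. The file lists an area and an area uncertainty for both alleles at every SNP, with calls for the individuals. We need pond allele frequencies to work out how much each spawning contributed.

1. Subtract each peak's uncertainty from its area, giving x for A and y for B. Otherwise, small false areas scatter homozygotes inward.
2. Discard totals below about 3 as too weak, then zero any negatives.
3. Compute p = atan2(y, x)/(π/2) in radians. Compare with raw plots, because benefits vary. Homozygotes should tighten while heterozygotes barely shift.
4. Interpolate pools linearly through each SNP's AA, AB and BB means, assigned 0, 0.5 and 1, clamping beyond them. Homozygotes can sit well inside the endpoints, so heterozygote correction alone is insufficient.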